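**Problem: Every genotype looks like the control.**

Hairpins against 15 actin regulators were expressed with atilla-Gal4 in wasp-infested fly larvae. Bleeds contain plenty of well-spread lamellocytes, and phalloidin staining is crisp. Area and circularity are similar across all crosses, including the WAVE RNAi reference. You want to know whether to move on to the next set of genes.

The WAVE reference is the clue: lamellocytes retain their shape without WAVE or Arp2/3, so nothing here shows that silencing worked. Meanwhile, atilla-Gal4 switches on late and may leave protein behind.

Repeat the crosses with Tep4-Gal4, which is best known in progenitors but exceeds atilla-Gal4 activity in lamellocytes too. Make frl, Rac2 or Cdc42 RNAi your reference, and expect stellate cells. Knockdown can vary by target, so use available antibodies before discarding candidates. Successful depletion leaves lamellocytes dim while plasmatocytes in the same field stay bright.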